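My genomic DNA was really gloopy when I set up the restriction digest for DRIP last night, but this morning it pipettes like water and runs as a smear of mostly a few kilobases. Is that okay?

Yes, that's just what you want. The gloopiness came from very long genomic DNA, and it disappears as the enzymes cut. The usual DRIP cocktail gives a smear averaging around 3 to 5 kb, so your digest has worked.

Go ahead and clean it up with phenol/chloroform and ethanol precipitation, then resuspend gently in TE without overdrying, vortexing or heating it. Treat a matched portion with RNase H as your specificity control, typically for several hours or overnight at 37°C, alongside a mock incubation without enzyme. Remember to save about a tenth of each as input before adding the S9.6.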